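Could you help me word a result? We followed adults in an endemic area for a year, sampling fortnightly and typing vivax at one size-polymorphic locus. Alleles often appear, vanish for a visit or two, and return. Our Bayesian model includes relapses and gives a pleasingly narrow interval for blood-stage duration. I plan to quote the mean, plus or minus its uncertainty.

Those returning alleles could be relapses, or infections that never left and were simply missed. One locus cannot settle which, and models like yours lean toward relapse, pulling down both duration and time to relapse however narrow the interval. Generate artificial fortnightly data with infections lasting several times your estimate, then analyse them exactly as before. Unless those long durations come back correctly, replace "plus or minus" with "probably at least this long, and possibly much longer." Add that the interval's top is no cap, and that relapses are probably overcounted.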